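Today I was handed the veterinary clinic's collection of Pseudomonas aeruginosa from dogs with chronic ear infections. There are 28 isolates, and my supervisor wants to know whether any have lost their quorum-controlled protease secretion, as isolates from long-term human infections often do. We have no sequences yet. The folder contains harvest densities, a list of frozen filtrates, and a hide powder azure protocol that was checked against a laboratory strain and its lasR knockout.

What catches my eye is that the protocol was checked in only one laboratory background. Hide powder can pass that check and still make lasR mutants from other backgrounds look proficient. With no sequences to alert me, I could score deficient isolates as normal and never notice.

I will let casein and elastin decide. After matching the filtrates for harvest density, I will put 30 µL on 6 mm disks on milk agar and measure clearing after 16 hours at 37°C. I will also digest Elastin-Congo Red with the same filtrates and read the released dye at 495 nm against a blank. Wild-type dilutions will give me relative activities, and my thresholds will sit between known proficient and deficient controls. I should ask around for clinical parent and mutant pairs.

Anything low on both gets called reduced, however blue its hide tube turns. Anything retaining both is intact, and splits get repeated.

I cannot assume that canine isolates behave like human ones, and the evidence is slim anyway. Running hide powder alongside, then sequencing lasR, will let me check.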